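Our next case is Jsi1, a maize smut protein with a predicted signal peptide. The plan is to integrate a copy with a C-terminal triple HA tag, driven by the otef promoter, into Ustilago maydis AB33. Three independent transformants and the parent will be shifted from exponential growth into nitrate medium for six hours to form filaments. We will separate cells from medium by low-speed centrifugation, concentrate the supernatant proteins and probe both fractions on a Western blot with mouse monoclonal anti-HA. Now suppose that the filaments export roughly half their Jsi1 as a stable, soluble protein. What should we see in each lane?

An anti-HA blot reports where the tag ends up, so a misleading result with a clean parental control would have to arise from what happens to tagged protein before loading.

One route is a supernatant band produced by lysis or by filaments that escaped the low-speed spin. The parent cannot reveal either, because it has no HA to release. However, imitating export of half the protein would require a comparable fraction of the cells to break or carry over. Six hours in nitrate is a mild, routine induction for AB33, and the empty sections behind growing tips form by orderly septation rather than rupture. Leakage should therefore be minor. Reprobing for actin or tubulin would document this.

The opposite failure is an empty supernatant lane because the tag was clipped or the protein was lost during concentration. Fungal proteases can remove tags, but the exported protein is here taken to be stable and soluble, and there is no particular reason to expect selective tag loss. Ordinary precipitation losses would weaken the band, whereas erasing it would require near-total loss. The constitutive otef promoter remains active in these filaments, so there should be ample protein to detect.

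All three transformants should therefore show an HA-reactive band in both the cell and concentrated supernatant lanes, while both parental lanes should lack it. The band should run near the size of Jsi1 without its signal peptide, plus roughly 3–4 kDa for the tag, or somewhat higher if glycosylated. The cell lane may also contain differently processed intermediates. With equal culture equivalents loaded and good recovery, the two fractions should give roughly similar intensities. If the supernatant lane represents more culture, it will be correspondingly stronger, and overall intensity may vary between transformants with copy number.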